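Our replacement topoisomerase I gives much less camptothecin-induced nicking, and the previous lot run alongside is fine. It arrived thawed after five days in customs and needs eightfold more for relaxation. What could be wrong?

Most of the enzyme has probably died in transit. Needing eightfold more for relaxation suggests only about an eighth of the expected activity remains. Nicking shows this loss particularly clearly, because each trapped nick uses up one enzyme molecule, whereas one molecule can relax many plasmids. The old lot working alongside clears your drug, DNA and buffer.

I'd ask for a replacement now, sending the supplier the customs dates and your side-by-side gel. Request extra dry ice or local stock, and use the old lot for anything important meanwhile.

To confirm, compare the lots at equal measured relaxation activity, with and without camptothecin. Stop with SDS, digest with proteinase K, and run with ethidium to separate nicked from relaxed circles. Match the storage buffer across tubes, since eightfold more enzyme brings extra salt and glycerol that can suppress cleavage. If nicking returns, you simply have less active enzyme, and it could serve for rough work once aliquoted, frozen at minus 80 °C and retitrated before use.

If nicking stays weak, check the datasheet for a different concentration, unit definition or source, since vaccinia and bacterial topoisomerase I are essentially insensitive to camptothecin. SDS-PAGE can reveal degradation if there's enough protein to see, but an intact band wouldn't prove that it's active.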